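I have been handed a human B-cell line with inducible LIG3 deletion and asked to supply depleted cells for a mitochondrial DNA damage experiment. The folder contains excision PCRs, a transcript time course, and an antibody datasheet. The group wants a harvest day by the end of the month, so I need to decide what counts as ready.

I need evidence that ligation has stopped. In DT40, activity disappears within about three days while the band lingers, so awaiting a clean blot could leave me with dying cells.

I'll incubate daily whole-cell extracts with cut plasmid and compare joined/total DNA against control dilutions. That mainly reflects LIG3 in DT40, despite the cellular repair roles of LIG1 and LIG4. Findings elsewhere are inconsistent, so I'll check specificity using ligase-deficient human extracts and work out my own timing. I'll harvest when joining levels off at its minimum, before apoptosis increases.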